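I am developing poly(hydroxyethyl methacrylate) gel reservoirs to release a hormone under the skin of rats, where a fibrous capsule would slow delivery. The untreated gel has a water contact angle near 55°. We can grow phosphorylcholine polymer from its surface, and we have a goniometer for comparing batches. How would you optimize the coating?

The usual first move is to grow polymer until water spreads flat. However, micrometre-thick brushes can roughen a gel and greatly increase scarring. Aim instead for about ten repeat units by including 50 mM sacrificial initiator with 500 mM monomer and running to high conversion. Accept batches that show surface phosphorus and are no rougher than untreated reservoirs by profilometry, even if their angle remains near 55°. This advice rests on limited evidence from the mouse peritoneum, so check capsule thickness against uncoated reservoirs in your rats.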